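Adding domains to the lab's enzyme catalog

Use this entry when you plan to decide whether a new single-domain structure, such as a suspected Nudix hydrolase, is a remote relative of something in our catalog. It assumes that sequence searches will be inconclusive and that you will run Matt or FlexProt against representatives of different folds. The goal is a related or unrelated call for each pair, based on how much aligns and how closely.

Bending markedly reduces RMSD for decoys as well as distant homologs, and with both programs the bent value is the weaker discriminator, even when bends are restricted.

1. Run the flexible alignment and save its N residue pairs, because flexibility helps to locate corresponding residues in distorted relatives.
2. Discard the fragment transformations and reopen the original structures. Take particular care here, since any fit to bent coordinates inherits their bends.
3. Compute RMSD after one Kabsch fit of every matched Cα atom. This tests whether the pieces agree in their overall arrangement.
4. Calculate RMSD − mN, treating lower scores as stronger support. Length counts because a few residues can easily fit by chance.
5. Select the m and threshold that turn away the most random decoys while passing at least 90% of known homologs. This limits the loss of real relatives.
6. Evaluate on separate superfamilies with realistic decoys, since training performance is optimistic.
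7. Record each call with its N and rigid RMSD, so that others can reproduce it.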